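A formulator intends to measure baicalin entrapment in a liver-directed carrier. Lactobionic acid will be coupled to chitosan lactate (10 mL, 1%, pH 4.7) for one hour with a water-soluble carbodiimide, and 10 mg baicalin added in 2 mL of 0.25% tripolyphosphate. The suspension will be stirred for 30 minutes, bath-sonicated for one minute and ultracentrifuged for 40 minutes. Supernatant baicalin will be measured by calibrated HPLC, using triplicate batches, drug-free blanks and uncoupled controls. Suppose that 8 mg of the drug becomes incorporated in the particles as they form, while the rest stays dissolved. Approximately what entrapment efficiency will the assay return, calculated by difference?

The straightforward expectation is 80%. Entrapment by difference is the drug added minus the drug in the supernatant, divided by the drug added. If 8 mg pellets with the particles, 2 mg remains in about 12 mL, and HPLC should find roughly 0.17 mg/mL.

The step that might undo this is sonication, since any drug released before centrifugation would be counted as free. To lower the result even to 70%, it would have to expel 1 mg, an eighth of the payload. Prolonged probe sonication can heat a sample and break chitosan chains, but a bath delivers far less power to the suspension, and one minute mainly loosens aggregates. The particles are held together by many ionic crosslinks and remain in the same liquid in which they have been stirred for 30 minutes, so there is no dilution or pH change to drive release. A small shift in surface charge would not itself enter the calculation. Appreciable loss at this step is therefore unlikely.

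Ultracentrifugation for 40 minutes is a suitable way to collect such particles, while calibrated HPLC and the drug-free blanks allow baicalin to be distinguished from soluble polymer and coupling reagents.

The simple calculation holds, and the assay should return (10 − 2)/10 × 100, or **approximately 80%**, with ordinary scatter among the three batches.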